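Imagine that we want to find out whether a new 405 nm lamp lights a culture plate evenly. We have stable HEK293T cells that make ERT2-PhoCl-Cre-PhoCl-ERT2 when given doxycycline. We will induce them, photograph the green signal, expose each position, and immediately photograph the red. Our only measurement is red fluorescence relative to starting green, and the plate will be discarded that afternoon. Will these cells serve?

You may remember that this doubly caged protein can turn red in such cells while failing to recombine DNA. That matters whenever we want a lasting genetic label and take the colour as proof of Cre activity. But look at what we are measuring today. We need only photoconversion, which this protein does perform, and nothing in our answer depends on the enzyme. So use the cells as they are. Photograph each position at the same short delay, because red fades within minutes, and compare the ratios across the plate.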